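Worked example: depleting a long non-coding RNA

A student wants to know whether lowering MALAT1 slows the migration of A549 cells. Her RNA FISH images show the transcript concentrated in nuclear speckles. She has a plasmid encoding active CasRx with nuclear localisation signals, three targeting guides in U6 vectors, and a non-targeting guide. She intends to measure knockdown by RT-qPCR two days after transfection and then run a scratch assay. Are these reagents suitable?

The reagents are suitable, and she should use them as planned. A Cas13 experiment requires the protein, guide and target to meet, so the choice of guide promoter depends on where the enzyme must act.

Guides transcribed from U6 remain predominantly in the nucleus. This restricts cytoplasmic applications, such as blocking translation or covering a miRNA site, and an export signal on the protein does not solve the problem. For those applications, guides are better expressed from a modified U1 cassette, which allows them to be capped and exported.

MALAT1, however, resides in nuclear speckles, and this CasRx is directed to the nucleus. All three components are already together. Exporting the guide would only move it away from its target.

She should therefore transfect each U6 guide with CasRx, normalise MALAT1 to stable reference transcripts, and compare it with the non-targeting control. If depletion is poor, she should check transfection efficiency and try other spacers. A migration effect is most convincing when at least two effective guides produce it.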